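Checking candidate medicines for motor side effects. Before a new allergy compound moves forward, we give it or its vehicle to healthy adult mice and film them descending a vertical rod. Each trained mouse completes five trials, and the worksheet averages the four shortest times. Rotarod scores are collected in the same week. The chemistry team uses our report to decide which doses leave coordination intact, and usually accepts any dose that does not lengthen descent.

Keeping the shortest trials deserves attention, since those may be the ones in which a mouse lost its grip. Impaired animals can beat controls: the Huntington's models BACHD, at 2 to 12 months, and N171-82Q, when young, can descend sooner despite rotarod deficits. A dose could pass our screen in a similar way.

1. Tally slides and falls in all five videos, because time alone cannot distinguish skill from lost control.
2. Time the start, turn and whole descent separately, because hesitation can mask a rapid drop.
3. Recalculate using only controlled descents and give exclusions per dose, so that readers can see what the average concealed.
4. Test for change in both directions, because its sign depends on the animals, their age and the task.
5. Flag any dose that increases errors or worsens rotarod scores, since a short descent does not cancel either finding.
6. Try the screen with a reference drug known to impair coordination. Evidence from the disease models is mixed between laboratories and may not extend to drug effects.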